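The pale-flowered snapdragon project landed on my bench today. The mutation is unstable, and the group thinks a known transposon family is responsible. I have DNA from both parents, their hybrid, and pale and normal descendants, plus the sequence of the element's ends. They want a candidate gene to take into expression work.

I need a flank that tracks flower color, so I first need a display whose bands really are insertions. I can copy outward from the element, let a degenerate walker prime back, and amplify using a tail common to both primers.

My instinct is that walker-to-walker products will swamp everything unless I nest. But that counts sites as though they all get used. Ten degenerate positions make about a million variants, each very scarce. With priming probability p, junctions scale as target ends × linear cycles × p, and background as site pairs × p². Even a hundredfold excess of pairs loses once p is well below 1%. I should therefore expect real junctions, provided I ration the walker's opportunities.

1. I will design an outward primer with 26–32 matching bases, melting at 65°C or above, plus a 19-base tail.
2. I will try four walkers separately, each comprising that tail, ten degenerate bases and a GC-rich six-base palindrome at the 3' end.
3. Each tube gets 35 ng DNA, 0.2 µM element primer, 0.4 µM walker and Taq, since proofreading could erode the anchor.
4. I will run 20 cycles annealing and extending at 72°C, then **just two annealing at 60°C**. Five is the absolute ceiling.
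5. I will dilute 25-fold into 0.4 µM tail primer and run 26 two-step cycles at 72°C.
6. I will also reamplify single-primer reactions. Walker-only bands mean cutting permissive cycles, while element-only bands suggest inverted copies or mispriming. Nesting is my last resort.
7. I will check parental bands in the hybrid, then clone those tracking pale flowers, since identical tails prevent direct sequencing from the tail. Reads must show element sequence beyond my primer, then flank.

The mechanism is inferred from maize work, so those checks matter. Finding no linked band would not exclude an insertion.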